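Poor tumour growth after injecting mouse melanoma cells might be blamed on dead cells. Yet B16F10 cultures that were allowed to crowd can perform badly with excellent viability, probably having entered a more mature, slower-growing state. The general point is that healthy material can remain altered by its previous surroundings.

Use that idea to make a prediction.

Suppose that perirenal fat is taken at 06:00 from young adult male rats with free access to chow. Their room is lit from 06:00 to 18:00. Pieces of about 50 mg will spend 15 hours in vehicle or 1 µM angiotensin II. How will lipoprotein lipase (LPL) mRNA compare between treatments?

The sample enters a controlled assay from one particular set of prior conditions. Their influence can persist and limit what even a strong stimulus achieves.

| Part | Melanoma | Fat |
|---|---|---|
| History | Crowding | Donor's time of day |
| Test | Injection | Hormone exposure |
| False reassurance | High viability | Full food hopper |

Expect little or no difference, which could be misreported as hormone inactivity.

The direction comes from knowledge of this depot. Fed rats yield unresponsive fat at lights-on and mid-dark, whereas fat taken six or twelve hours after lights-on shows LPL suppression. Changing amounts of the signalling enzyme phospholipase C β4 probably explain this. To see the effect, collect at noon, keep food available until then, and pair treatments within each rat. Delaying only until 08:00 or 09:00 would put you at an untested time.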